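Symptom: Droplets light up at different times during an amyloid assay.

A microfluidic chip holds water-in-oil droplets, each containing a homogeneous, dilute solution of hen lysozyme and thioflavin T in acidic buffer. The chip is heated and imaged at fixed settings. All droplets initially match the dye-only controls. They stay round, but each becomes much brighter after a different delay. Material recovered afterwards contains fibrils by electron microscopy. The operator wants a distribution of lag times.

These droplets are compartments of dilute solution surrounded by oil, so each behaves as a tiny cuvette. Their roundness comes from the oil–water interface, and their starting fluorescence is simply that of free dye.

Brightness becomes an unreliable clock when the droplets are protein-rich condensates. Those can stain as soon as they form and show no visible change during fibril growth, which makes a bulk half-time and electron microscopy necessary. This chip starts with no such dense phase, and the light from each droplet reports on a complete reaction.

Action: Proceed with standard intensity analysis. Measure each droplet's mean fluorescence in every frame and subtract the dye-only value. Draw a tangent through the steepest part of the rise, and take its intersection with the starting baseline as the lag time. Exclude droplets that merge or shrink, and compare droplets of similar volume. Plot the cumulative fraction that has begun to rise against time.

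Scattered delays are expected, because nucleation in small volumes is random. They do not by themselves indicate a fault.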